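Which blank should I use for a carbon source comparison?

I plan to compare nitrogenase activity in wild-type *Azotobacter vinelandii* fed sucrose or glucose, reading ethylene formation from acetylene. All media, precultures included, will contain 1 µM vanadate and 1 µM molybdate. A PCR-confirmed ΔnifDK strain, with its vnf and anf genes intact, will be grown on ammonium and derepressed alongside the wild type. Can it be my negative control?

Yes. The deletion control that causes trouble is ΔvnfDGK ΔanfDGK after long Mo starvation with vanadate. That strain keeps NifDK and produces about as much ethylene and ethane as its parent.

Your cells will have 1 µM molybdate throughout, which represses the alternative nitrogenases even with vanadate present. Since your control also lacks NifDK, it makes no detectable ethylene under these conditions. Run it on each sugar with your normal cell-free vials, and use it as the negative control as planned.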